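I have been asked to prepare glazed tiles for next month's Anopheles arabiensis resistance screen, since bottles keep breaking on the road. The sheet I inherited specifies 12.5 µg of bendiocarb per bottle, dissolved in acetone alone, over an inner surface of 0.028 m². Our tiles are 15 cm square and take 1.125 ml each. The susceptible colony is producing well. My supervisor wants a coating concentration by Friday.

Can I simply match the dose per area? That goes badly wrong for compounds that need the adjuvant MERO, such as clothianidin and flupyradifurone. They can lose one to two orders of magnitude of potency on tiles, so I would have to settle the adjuvant level and rebuild the dose range. But this is bendiocarb in acetone alone, which performs about the same on both surfaces. The ordinary conversion will do.

The bottle carries 0.0125 mg over 0.028 m², or 0.446 mg/m². A tile covers 0.0225 m² and therefore needs about 10 µg. Delivering that in 1.125 ml takes a solution of 8.9 µg/ml, and that is the figure I will hand over.

I will hold coating volume, drying time and exposure time constant, and include acetone-only tiles, colony females and some standard bottles as usual. If colony females survive treated tiles, I will examine the assay before interpreting field survivors. Tile discriminating doses have not been validated, so our formal report will rest on the bottles.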